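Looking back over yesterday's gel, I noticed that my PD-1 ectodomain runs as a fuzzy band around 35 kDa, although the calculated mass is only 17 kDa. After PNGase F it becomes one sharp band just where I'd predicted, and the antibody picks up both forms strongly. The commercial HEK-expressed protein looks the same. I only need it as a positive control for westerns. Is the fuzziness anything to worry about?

No, that is how glycosylated PD-1 normally looks. The ectodomain has four N-glycosylation sites, and variation in the glycans makes it run high and diffuse. Collapse to a sharp 17 kDa band with PNGase F confirms this, so go ahead and use it.

- Start with about 10 ng per lane, and leave an empty lane beside it if your samples are weak.
- Use the untreated protein routinely, since it better resembles cellular PD-1. Expect the full-length protein in lysates to run higher, often around 45 to 55 kDa.
- Freeze single-use aliquots in sample buffer to keep the control consistent between blots.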